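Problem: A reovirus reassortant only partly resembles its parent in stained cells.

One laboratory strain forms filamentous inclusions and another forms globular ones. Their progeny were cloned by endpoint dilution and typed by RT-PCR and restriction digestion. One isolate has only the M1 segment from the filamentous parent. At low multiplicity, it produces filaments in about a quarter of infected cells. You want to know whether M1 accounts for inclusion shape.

A dilution clone can hold both parents' copies of a segment, in amounts visible by Sanger sequencing, while its digest shows just one. It may also carry mutations that no restriction site reveals. The filaments could therefore come from a second population or an altered protein.

Remedy:

1. Sequence all ten segments from the passage you stained, together with both parental stocks. Read the traces themselves, since a consensus hides mixtures. Double peaks at several positions that distinguish the parents indicate two versions. Record new substitutions too.
2. Plaque-purify the isolate, then genotype and stain several subclones. A split into filamentous and globular subclones points to a mixed stock.
3. Estimate the hidden share needed as f = (observed − low)/(high − low). Here, high and low are the parents' fractions of cells with filaments, and observed is the isolate's lower confidence bound. Rule out mixture only if f clearly exceeds the detection limit you measure for each segment with known parental blends.

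Credit M1 once shape follows it in verified clones, including independent and reciprocal reassortants.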